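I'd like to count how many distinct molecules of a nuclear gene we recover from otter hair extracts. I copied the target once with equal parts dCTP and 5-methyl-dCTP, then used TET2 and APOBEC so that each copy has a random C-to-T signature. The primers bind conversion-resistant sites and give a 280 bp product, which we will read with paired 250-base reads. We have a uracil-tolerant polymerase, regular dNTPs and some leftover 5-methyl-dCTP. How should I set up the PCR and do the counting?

Amplify with your regular dNTPs and the uracil-tolerant polymerase. Adding 5-methyl-dCTP after TET2/APOBEC conversion matters for templates of around 10 kb, which can otherwise give little or no full-length product. Your amplicon is 280 bp, and no need for the additive has been shown for short material. Save the leftover stock for your next copying reaction.

1. Assemble 50 µl with converted DNA, polymerase, 1× buffer, about 2 mM total magnesium, 0.3 µM of each primer and 200 µM of each of the four standard dNTPs. Include a water control and an extraction blank, since contaminating DNA can distort counts from hair.
2. Follow the enzyme's usual short-amplicon program. A typical one begins with two minutes at 94 °C, followed by cycles of 15 seconds at 94 °C, 30 seconds of annealing and 30–60 seconds at the recommended extension temperature.
3. Check aliquots on a gel, and stop once there is enough 280 bp product for library preparation.
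4. Clean up, index and sequence the products. Include an amplicon from unconverted DNA to establish which positions were originally cytosine.
5. Merge the read pairs and verify that about 40–60% of those positions now read as T. Also check that the target has enough cytosines to make chance matches between signatures unlikely.
6. Cluster the reads by signature. Fold rare patterns that differ by a base or so from an abundant one into that cluster, because PCR and sequencing errors would otherwise inflate the total.
7. Count the well-supported clusters in each extract, then repeat the count on subsets of the reads. If it is still rising at full depth, sequence more.

The plateau estimates how many marked templates you recovered. Treat it as a lower bound on the number in the extract, because some are lost during copying, conversion and cleanup.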